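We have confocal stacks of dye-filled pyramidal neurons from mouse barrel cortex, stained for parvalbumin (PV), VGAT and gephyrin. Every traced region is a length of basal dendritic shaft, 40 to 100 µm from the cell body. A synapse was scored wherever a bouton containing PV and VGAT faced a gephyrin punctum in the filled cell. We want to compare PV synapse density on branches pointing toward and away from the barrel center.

After chance appositions are subtracted, observed density equals true density times the fraction detected. For branch groups with missed fractions a and b, division gives:

observed ratio = true ratio × (1 − a)/(1 − b).

Bias requires unequal losses. That happens when somata are compared with dendrites, because somatic PV synapses lack detectable gephyrin much more often. Here both groups are dendritic shafts, so each should lose about a tenth, and the factor cancels. Keep the gephyrin rule, divide counts by traced length, and compare the groups, noting that absolute densities run slightly low.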